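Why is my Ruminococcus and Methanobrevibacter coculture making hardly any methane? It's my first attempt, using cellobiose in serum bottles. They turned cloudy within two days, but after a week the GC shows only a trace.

Most likely the Ruminococcus fermented the cellobiose quickly and acidified the medium before the methanogen got going. The cloudiness may be almost entirely Ruminococcus. Check the pH and, if you can, headspace hydrogen.

- If the pH is below about 6.3, suspect acid. Cut cellobiose to 1 to 2 g/L and buffer near 6.8 to 7, using about 4 g/L sodium bicarbonate under 20% carbon dioxide.
- If hydrogen has accumulated at neutral pH, suspect oxygen exposure or a weak methanogen inoculum. Use freshly reduced medium, thick butyl stoppers and 10% of an active culture. Colourless resazurin doesn't guarantee sufficiently reducing conditions. Check the strain's requirements too, since some need acetate, coenzyme M or rumen fluid.
- If there is little hydrogen, check for leaks and confirm that your Ruminococcus produces it. R. albus is a good producer, but species differ.

Next time, include the methanogen alone in the same medium under 80:20 hydrogen and carbon dioxide at 37 °C, and check the GC with a methane standard. If that bottle fails, sort out the inoculum or medium first. If only the coculture fails, establish the methanogen until it makes methane, flush with nitrogen and carbon dioxide, then add cellobiose and about 1% Ruminococcus.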